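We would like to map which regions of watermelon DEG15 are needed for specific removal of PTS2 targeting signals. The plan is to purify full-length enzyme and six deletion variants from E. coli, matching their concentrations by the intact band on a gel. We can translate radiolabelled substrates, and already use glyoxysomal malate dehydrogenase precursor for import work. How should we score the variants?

Unequal yields are the usual concern with deletions, but matching intact protein takes care of that. The harder issue is that you need to distinguish recognition from mere catalysis. An undemanding target cannot do this, because an enzyme that has lost its selectivity still attacks it.

Your import substrate is just such a target. Unrelated proteases can trim it to mature size, as can DEG15 in its general protease mode. A deletion that destroyed specific processing could therefore score as normal, and you would call an essential region dispensable.

Count malate dehydrogenase cleavage in vitro only as proof of proteolysis. For native processing, demand discrete mature products from both thiolase and citrate synthase precursors, absent with buffer or inactive enzyme. Try fresh full-length protein first, at 30°C for three hours and overnight. It may fail even with 2 mM calcium and calmodulin, possibly because it folds incompletely in bacteria. In that case, express the variants in a deg15 knockout plant, keeping their peroxisomal targeting signal, and immunoblot for precursor and mature thiolase and malate dehydrogenase. Before calling any region essential, confirm that the variant lacking it accumulates as protein.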